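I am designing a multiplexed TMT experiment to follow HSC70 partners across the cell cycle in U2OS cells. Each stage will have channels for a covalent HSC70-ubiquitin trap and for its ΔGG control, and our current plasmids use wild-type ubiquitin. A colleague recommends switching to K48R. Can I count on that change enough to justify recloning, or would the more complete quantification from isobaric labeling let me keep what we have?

The intact lysine 48 on an HSC70 fusion in U2OS cells is what stands out. That combination yields almost no significant partners, and I would not expect TMT to rescue it. K48R is a dependable fix for this bait in these cells, giving hundreds of partners or more, although the count could vary with cell cycle stage. Substitute arginine at that position in both the trap and the ΔGG control, verify them by sequencing, and blot for bait and conjugates. Reclone both plasmids before you synchronize any cells.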